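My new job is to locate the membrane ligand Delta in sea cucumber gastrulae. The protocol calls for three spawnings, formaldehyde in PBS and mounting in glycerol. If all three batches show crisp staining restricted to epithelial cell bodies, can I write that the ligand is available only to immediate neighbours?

Three batches would still be one chemistry. Anything that processing removes will be removed reproducibly, with the remainder looking tidy. Embedding muscle in resin can, by an unknown route, abolish collagen's X-ray pattern yet spare that of the filaments. My cell bodies might similarly outlast ligand-bearing extensions, and I'd understate Delta's range.

I couldn't write that yet. In sea urchins, ordinary formaldehyde or methanol gives good ectodermal Ephrin staining while losing the basal projections, or cytonemes, where most of it sits. Fixation in PEM (PIPES, EGTA, magnesium) saves them. For another ligand and animal, that's only grounds for checking. I'll fix siblings for 20 minutes in PEM with 4% formaldehyde, add phalloidin, and search at least 15 µm below the epithelium for threads carrying both labels.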